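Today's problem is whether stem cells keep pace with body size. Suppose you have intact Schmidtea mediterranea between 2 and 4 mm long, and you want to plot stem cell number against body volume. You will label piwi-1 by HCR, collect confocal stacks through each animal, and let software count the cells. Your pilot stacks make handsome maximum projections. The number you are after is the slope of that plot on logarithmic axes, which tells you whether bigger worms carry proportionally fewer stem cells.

That slope is decided at the staining bench. Bigger worms have more buried tissue, so if deep cells are dim, you lose more of them in big animals and flatten the slope. A projection can hide this completely.

You might reach for proteinase K. It gets label deeper, but the cells become barely brighter. Instead, after bleaching, give the worms 30 minutes in DEEP-Clear S1 at 37°C. It was designed to remove pigment, yet even in bleached animals it markedly improves both brightness and evenness at depth. Digestion on top adds nothing.

Next, hybridize at 37°C, but do your four 30-minute probe washes at room temperature. Expect about three times the signal. Those washes are less stringent, so include irradiated worms and a no-probe control. Mount in ProLong Glass, and never in Scale S4, which abolishes the fluorescence.

This advice rests on one laboratory's experience of signal quality, so verify your counts. Plot cell intensity against depth, and hand-count deep single planes in your largest worms. Then fit your slope.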